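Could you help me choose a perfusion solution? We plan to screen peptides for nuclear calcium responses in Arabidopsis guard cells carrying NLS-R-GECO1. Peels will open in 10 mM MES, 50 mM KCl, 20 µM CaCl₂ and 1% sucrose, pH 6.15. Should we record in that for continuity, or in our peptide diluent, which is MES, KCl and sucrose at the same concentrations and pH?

Whichever you choose will define inactivity, and a reference that mimics the treatment conceals its effect. In mice, a fungal gene knockdown in lung looks too mild against the brain, where the fungus also suffers, probably from overexpressing that gene. If your bath excites nuclei, modest peptide responses will vanish into the background and you will discard real hits.

Your opening buffer does excite them, because 20 µM CaCl₂ is sufficient even at that potassium concentration. Use it for opening, then take the five-minute baseline and apply peptides in the diluent. Check that vehicle stays flat and that 20 µM abscisic acid still works. For peptides that may need external calcium, compare peptide plus restored calcium against restoration alone.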